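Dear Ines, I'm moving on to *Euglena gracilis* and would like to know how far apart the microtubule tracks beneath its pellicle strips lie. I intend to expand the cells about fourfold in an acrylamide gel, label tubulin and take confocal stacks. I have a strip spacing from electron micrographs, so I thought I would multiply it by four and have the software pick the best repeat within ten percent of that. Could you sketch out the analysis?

Your image period will reflect how far those particular tracks move apart, whereas the gel factor describes the whole slab. The two need not agree. In expanded procyclic *Trypanosoma brucei*, corset microtubule spacing exceeds the scaled electron microscopy value by about a quarter, although cell length follows the gel. For *Euglena*, assume neither agreement nor that same excess. Your ten percent window could shut out the real repeat.

1. Measure the gel factor, and start with 50–100 nm pixels and 100 nm z-steps.
2. Average-project about ten patches of pellicle lying parallel to the image plane, each spanning several tracks.
3. Examine each patch's entire Fourier spectrum. Choose the strongest periodic band and calculate period = 1/frequency. This broad search matters most.
4. Inverse-transform that band and its complement separately. The band should carry most of the track pattern, and the complement should not.

Native distances would require an independent reference for the pellicle. For this project, centre the software's window on the band you find and report expanded spacing with the gel factor.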